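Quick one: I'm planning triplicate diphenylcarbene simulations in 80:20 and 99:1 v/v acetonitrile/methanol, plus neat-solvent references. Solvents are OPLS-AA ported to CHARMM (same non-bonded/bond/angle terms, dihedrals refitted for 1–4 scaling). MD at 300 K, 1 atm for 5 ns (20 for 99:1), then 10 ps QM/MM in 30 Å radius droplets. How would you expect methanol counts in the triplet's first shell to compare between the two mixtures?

I'll start by converting volumes to molecules: 80:20 is about 24 mol% methanol and 99:1 about 1.3 mol%, a nineteenfold difference. Would anything make the first shell depart strongly from those proportions?

Besides being a solvent, methanol donates hydrogen bonds. It binds strongly to the singlet carbene's lone pair, but the triplet is much less polar and a poor acceptor, so with triplet-appropriate charges I expect little enrichment. Methanol also bonds to itself, which could keep some away from the phenyl rings at 20%. However, acetonitrile accepts hydrogen bonds and breaks up those clusters, so this should only modestly shift the ratio.

Next I wonder what the handling adds. Refitting dihedrals mainly affects internal rotation and should barely change the packing of such small solvents. The droplet introduces a surface, but it lies several solvent layers from a centred carbene. The 10 ps QM/MM stage largely inherits its starting shell, so three dilute snapshots could easily all contain no methanol. I would take averages from the classical runs, where exchange over roughly tens of picoseconds gives ample sampling in 5–20 ns.

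I therefore expect counts to follow bulk composition approximately, with roughly fifteen to twenty times more methanol at 80:20. For a whole-molecule shell of about twenty solvents, that means roughly four or five methanols, against 0.2–0.3 at 99:1, where most frames will have none. A tight cutoff around the carbene carbon will give smaller counts with the same ordering.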